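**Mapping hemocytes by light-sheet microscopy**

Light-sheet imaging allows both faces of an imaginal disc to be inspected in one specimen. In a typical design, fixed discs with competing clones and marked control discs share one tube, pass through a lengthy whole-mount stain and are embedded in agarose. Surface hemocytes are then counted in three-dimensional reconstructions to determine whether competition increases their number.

Sharing a tube equalizes handling, but equal handling can still erase a difference. Forceful washing strips both genotypes, whereas embedding unwashed discs preserves an erratic background of loose hemocytes. Recruitment emerges at intermediate washing, when controls have released most of their cells and competing discs have not. This disparity constitutes the measurement and needs no correction.

To locate that range, fix discs carrying a nuclear hemocyte reporter (4% paraformaldehyde, 30 minutes, room temperature). Rotate them gently in PBS with 0.1% Tween-20, changing it every 10 minutes. Embed negative and positive controls after each of zero to five washes, and after the entire stain, including its agitated incubations. Plot the counts and adopt a treatment that leaves negatives consistently sparse and positives populated. Three or four washes often suffice. If the full stain empties the positives, soften it or rely on the reporter.

Process independent specimens identically, and describe the counts as wash-resistant, giving wash number, time and agitation. Because experience varies between laboratories, verify this window locally before interpreting a negative result.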